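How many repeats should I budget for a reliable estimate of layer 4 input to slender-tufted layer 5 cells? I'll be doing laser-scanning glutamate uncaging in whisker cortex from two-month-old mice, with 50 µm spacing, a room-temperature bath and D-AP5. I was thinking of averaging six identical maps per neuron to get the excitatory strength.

Spend half those repeats with parvalbumin (PV) interneurons silenced. Uncaging drives them too, and no amount of averaging recovers the roughly one-third of layer 4 input that shows up only under silencing. Use PV-Cre animals given Cre-dependent eNpHR3.0 virus 2–4 weeks earlier. On alternating runs, flood the field with 593 nm light from 7 ms before until 60 ms after each flash, enough to stop labeled cells firing. The added signal isn't proven to represent hidden connections, so show each layer's input both with and without the light.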